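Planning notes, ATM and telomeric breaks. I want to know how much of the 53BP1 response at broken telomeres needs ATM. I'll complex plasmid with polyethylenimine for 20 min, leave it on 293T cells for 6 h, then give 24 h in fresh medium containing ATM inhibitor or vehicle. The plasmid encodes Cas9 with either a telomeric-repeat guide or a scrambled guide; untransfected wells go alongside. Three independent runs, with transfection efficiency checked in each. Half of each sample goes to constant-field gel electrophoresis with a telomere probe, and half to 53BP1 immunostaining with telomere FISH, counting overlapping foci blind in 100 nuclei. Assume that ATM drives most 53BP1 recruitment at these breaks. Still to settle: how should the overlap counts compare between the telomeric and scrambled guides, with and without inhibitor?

The telomeric guide with vehicle should give by far the most overlaps, and the inhibitor should remove most of that excess. Scrambled-guide counts should stay low, close to untransfected wells, with at most a small drop under inhibitor.

The repeats supply abundant Cas9 targets with suitable PAMs, whereas the scrambled guide should leave only background damage and chance overlaps. Adding inhibitor at 6 h is early enough, because little Cas9 will have accumulated by then and most cutting will occur with ATM already blocked. Both arms also take up plasmid before their treatments differ. Some foci will probably remain, through incomplete inhibition or H2AX phosphorylation by DNA-PK and ATR.

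The gel should show released telomeric DNA with the telomeric guide in both arms, confirming that fewer foci means weaker signalling despite continued cutting. For each run, I'll subtract the matching scrambled count from each telomeric-guide count. One minus the ratio of the inhibitor excess to the vehicle excess then estimates the ATM-dependent share, which should be well over half.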